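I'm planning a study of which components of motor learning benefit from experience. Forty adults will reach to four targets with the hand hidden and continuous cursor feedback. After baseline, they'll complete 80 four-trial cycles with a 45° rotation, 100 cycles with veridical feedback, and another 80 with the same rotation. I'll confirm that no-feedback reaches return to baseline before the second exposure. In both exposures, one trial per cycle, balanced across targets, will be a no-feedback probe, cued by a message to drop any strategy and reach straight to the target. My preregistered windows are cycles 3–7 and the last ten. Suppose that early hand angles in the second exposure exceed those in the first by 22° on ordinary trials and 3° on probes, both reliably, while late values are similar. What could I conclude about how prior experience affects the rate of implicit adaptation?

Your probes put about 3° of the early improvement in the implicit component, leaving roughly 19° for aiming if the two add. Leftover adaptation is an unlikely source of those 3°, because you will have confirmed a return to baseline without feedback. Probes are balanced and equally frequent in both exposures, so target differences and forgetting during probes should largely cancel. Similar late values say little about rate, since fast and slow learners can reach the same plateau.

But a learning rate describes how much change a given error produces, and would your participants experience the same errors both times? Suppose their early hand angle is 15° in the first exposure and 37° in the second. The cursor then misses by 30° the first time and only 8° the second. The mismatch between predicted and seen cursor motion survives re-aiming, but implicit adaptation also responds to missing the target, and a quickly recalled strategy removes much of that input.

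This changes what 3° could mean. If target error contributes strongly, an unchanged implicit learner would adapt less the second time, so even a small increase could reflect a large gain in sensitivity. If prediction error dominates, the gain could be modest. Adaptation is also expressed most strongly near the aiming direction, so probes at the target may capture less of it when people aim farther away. All of those readings assume that the 3° is adaptation in the first place. How much aiming would have to survive your cue to produce it? With aim up by roughly 19° or more, about 15% would be enough, or a failure to switch on one probe in seven. That is plausible when people must abandon a practised strategy every fourth trial. Identical schedules would not cancel it, because the same lapse rate adds more when the aim is larger. The bias would also be consistent enough to pass a significance test, and would fade as aiming converged, giving your similar late values.

You could conclude that experience speeds overall relearning, apparently mostly through strategy, but you would not have established implicit savings. These data do not measure the carryover, so the implicit rate could have risen, stayed the same or fallen.

Since rate is your question, add a group whose two exposures use a cursor clamped at the same offset, which they are told to ignore while reaching straight to the target. That equalises the error, keeps the aim on the target and removes the need to switch.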